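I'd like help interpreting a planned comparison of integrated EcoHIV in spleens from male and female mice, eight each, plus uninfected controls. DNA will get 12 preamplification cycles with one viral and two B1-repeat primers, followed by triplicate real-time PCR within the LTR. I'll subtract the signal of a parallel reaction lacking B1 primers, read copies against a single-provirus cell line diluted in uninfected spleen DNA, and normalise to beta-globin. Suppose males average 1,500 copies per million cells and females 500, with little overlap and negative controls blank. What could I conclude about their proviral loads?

Unintegrated viral DNA also contains the LTR, so could it inflate these counts? It has no neighbouring B1 repeat and is copied only linearly from the viral primer, roughly a dozenfold, whereas proviruses near a repeat can be amplified up to a few thousandfold. That background also appears in your reaction lacking B1 primers, so the subtraction removes it. Your standard puts both sexes on the same scale, although its single integration site makes absolute numbers approximate, and beta-globin corrects for input. With eight mice each, little overlap and blank controls, you could conclude that males carry about three times as much integrated EcoHIV per spleen cell as females.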